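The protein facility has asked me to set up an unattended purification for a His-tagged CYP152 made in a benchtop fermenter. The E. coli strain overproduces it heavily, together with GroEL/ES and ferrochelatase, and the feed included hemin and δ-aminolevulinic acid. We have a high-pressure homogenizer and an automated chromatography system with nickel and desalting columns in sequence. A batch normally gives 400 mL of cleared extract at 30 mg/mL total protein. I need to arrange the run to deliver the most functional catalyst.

I must hold the cleared extract with hemin for 16 hours before the instrument loads it. The dose in milligrams is 0.02 × total protein concentration × volume, so a normal batch takes 0.02 × 30 mg/mL × 400 mL, or 240 mg.

Running straight from homogenizer to column looks efficient, but cells making this much CYP152 can leave half of it without cofactor, even with our feed and helper proteins. The empty form binds nickel too, so a large peak at 280 nm would hide the shortfall. Loading it in the extract should bring occupancy to around three quarters and increase holoenzyme by about half.

On the first day, I will homogenize in pH 8.0 buffer containing 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole. I will centrifuge, add polyethylenimine to 0.1% (v/v), and centrifuge away the nucleic acids. Then I will measure the actual protein and volume and adjust the dose. For handling, I will follow common practice by making the hemin fresh in a little dilute NaOH, adding it slowly, verifying the pH, and stirring the covered vessel gently at 4 °C throughout the hold.

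On the second day, I will centrifuge again so that no precipitate reaches the pump. The program will load the Ni-NTA column, wash with 50 mM imidazole, elute with 250 mM, and desalt into 50 mM sodium phosphate with 300 mM NaCl at pH 7.5. That also strips excess hemin, and no further hemin treatment is needed.

Before releasing the batch, I will divide molar heme from a pyridine hemochromagen assay by molar enzyme from Bradford. Since adsorbed hemin counts too, I will test turnover per heme and look for fatty acid to move absorbance toward 390 nm. The dose and time are not optimized, so my first run will include an untreated side sample for comparing occupancy and total activity.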